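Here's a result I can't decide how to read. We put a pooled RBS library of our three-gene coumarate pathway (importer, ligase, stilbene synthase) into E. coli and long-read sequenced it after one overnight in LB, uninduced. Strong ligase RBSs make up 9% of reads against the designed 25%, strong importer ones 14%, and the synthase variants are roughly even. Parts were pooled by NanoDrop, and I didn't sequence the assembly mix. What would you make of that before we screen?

My best bet is that leaky expression is already selecting against strong ligase and importer variants. Coumarate ligases accept related aromatic acids, which LB may supply, so these cells could be accumulating CoA thioesters or tying up free CoA. That mechanism is uncertain here, because even a weakly expressed synthase may release CoA fast enough, provided it accepts those thioesters. Importer expression can also be a burden by itself. Pooling or assembly bias is still plausible, since NanoDrop counts leftover primers and nucleotides as product.

Check the combinations in your existing long reads first. If strong ligase is scarcest alongside strong importer and weak synthase, that points to intermediate buildup, whereas pooling errors should affect each position independently. Excess disabling mutations in strong ligase constructs would also support selection. Then sequence any leftover assembly mix, or passage the library once more and see whether the skew grows.

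If it is selection, retransform and recover on defined glucose medium at 30 °C, with tight repression and minimal outgrowth, and freeze aliquots straight from the scraped plates. If it is pooling, requantify by Qubit when you next build.

Provided the constructs are intact, you can screen this library. Sample about three times as many clones to cover strong ligase, or at least five times for the strong ligase and importer pair, and resequence your hits.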